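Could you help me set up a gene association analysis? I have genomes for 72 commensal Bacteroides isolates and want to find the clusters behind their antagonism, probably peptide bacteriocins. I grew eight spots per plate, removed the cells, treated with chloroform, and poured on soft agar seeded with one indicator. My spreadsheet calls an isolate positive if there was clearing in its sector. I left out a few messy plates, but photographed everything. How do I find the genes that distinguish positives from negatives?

Clearing on these plates can lie far from the isolate that caused it. A peptide that enters agar poorly can remain on the surface, where molten top agar apparently sweeps it into streaks and separate patches. Scoring by sector may therefore have credited inactive isolates, while your messy plates may hold real producers. Both errors weaken a gene association, so settle the labels first.

1. Reopen every photograph, including the excluded ones. Across each whole plate, list clearing over growth sites, streaks joined to those sites, and isolated patches separately. A round halo is not required.
2. Follow streaks back toward possible sources. Relabel any isolate crossed by a streak or patch as unresolved, and never award a patch to the closest spot.
3. Retest candidates and unresolved isolates, one per plate, alongside a plate with no producer. Where the source is uncertain, retest all eight. This step matters most, because no spacing on a shared plate is known to be safe.
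4. Outline each spot before removing it. Pour consistently, without needless swirling, and record where and in which direction you poured. Change that direction on a replicate.
5. Call an isolate positive when inhibition recurs, even in a different shape. Streaks that turn with the pour support displacement, whereas similar gaps on the control suggest faulty overlays. This check is worthwhile because the transport explanation rests on limited observations.
6. Build a gene presence table and compare confirmed positives with negatives, allowing for relatedness. Enter unresolved isolates as missing. Use a yes-or-no trait, since irregular cleared area does not measure potency.
7. Where feasible, check that deleting your best candidate gene reduces inhibition and that complementation restores it. The pattern alone cannot tell you that the inhibitor is a peptide.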